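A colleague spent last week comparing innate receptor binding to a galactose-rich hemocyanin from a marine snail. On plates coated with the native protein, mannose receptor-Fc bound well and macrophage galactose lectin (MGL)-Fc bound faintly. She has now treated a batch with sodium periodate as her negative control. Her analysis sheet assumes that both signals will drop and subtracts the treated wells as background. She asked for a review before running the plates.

Drop the subtraction, and expect MGL binding to rise while mannose receptor binding falls. Periodate cleaves vicinal diols, so it damages exposed mannose but spares 3-substituted galactose and GalNAc. Faint native MGL binding despite plentiful galactose suggests hidden ligands, which damage to outer sugars may uncover. That explanation is unproven, and the direction can vary with protein and dose, so titrate periodate against mock-treated protein. Include a PNGase F digest, which will probably leave MGL binding unchanged. Both treatments are partial, so surviving signal cannot establish sugar-independent recognition.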